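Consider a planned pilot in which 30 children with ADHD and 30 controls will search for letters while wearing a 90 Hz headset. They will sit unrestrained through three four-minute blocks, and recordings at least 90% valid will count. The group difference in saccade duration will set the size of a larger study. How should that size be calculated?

The calculation rests on a contrast between groups that may be measured unequally well. Whenever a side effect of a condition shifts the score, it gets counted in the effect size. In fly guts, a cell-death inhibitor can inexplicably enlarge stem cells, which then look misshapen because larger cells have more irregular edges.

Here fidgeting may add gaps that abbreviate recorded saccades, inflating the pilot difference and leaving the larger study underpowered for any real one.

Unequal loss can matter even when everyone qualifies and most lose under 1%. Report the pilot model with and without percent invalid samples as a continuous covariate, alongside age and sex. Loss caused by ADHD belongs in it too, because it can still produce measurement error. Size the study for the adjusted model, allowing for that estimate's confidence interval.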